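Any step that copies or captures a mixture passes some sequences along more readily than others.

When RNA switches are selected by first docking them on a complementary strand, molecules that fold their docking site out of reach are rinsed off. Their scarcity afterwards says nothing about how well they switch.

Soil bacteria surveyed by PCR show that the bias is hard to forecast. A group with poor database matches to the primers can take an excessive share of reads, perhaps because rivals amplify even less well. In both settings, the property of interest and the efficiency of recovery need separate evidence.

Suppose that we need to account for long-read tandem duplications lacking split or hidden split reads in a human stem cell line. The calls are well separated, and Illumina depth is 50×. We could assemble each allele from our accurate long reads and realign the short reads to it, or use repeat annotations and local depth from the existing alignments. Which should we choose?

Annotations, like primer matches, are evidence on paper, and a distinctive junction may be lost like an undocked switch. Local depth would hide that loss, since it includes noisy reads and other repeat copies. We would blame repeat identity too often.

Assemble the alleles. Some three quarters of unsupported duplications have distinguishable junctions but very few correct reads across them. Poor sequencing is the probable reason, though its mechanism is unknown.

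1. Build each consensus with 2 kb flanks. Require three closely matching spanning reads and no residual variants.
2. Calculate the fraction of read-length breakpoint windows that score better against the reference with the duplication inserted than without it.
3. Count short reads crossing the junction with no mismatch or indel, using supported duplications as the baseline.
4. Record fractions below 0.3 as uninformative, and fractions of 0.5 or more with under five reads as probably poorly sequenced. Where both measures are high, check the aligner and caller.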